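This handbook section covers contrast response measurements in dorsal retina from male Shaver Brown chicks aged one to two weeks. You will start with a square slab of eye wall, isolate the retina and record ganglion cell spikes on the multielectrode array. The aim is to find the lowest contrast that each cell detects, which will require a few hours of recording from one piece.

The slab's corners should not reach the array. In our experience, corners in chick retina tend to start spreading depression, which can suppress responses across the piece and spoil threshold estimates.

1. Dissect under infrared light, to preserve light sensitivity, in oxygenated Ringer with 0.4 mM MgSO4 added to the base 2 mM.
2. Cut the freed retina to 2–3 mm across and round every corner. This is our workable default, although rounding alone is not shown to improve recordings.
3. Exclude folds and sketch the orientation instead of notching, both as precautions.
4. Transfer on a spoon and trim forceps damage in the chamber, because minor injury triggers waves.
5. Brush the piece onto the array ganglion-cell-side down. Wick off the fluid, adding Ringer as soon as the tissue meets air so that it does not dry.
6. Allow about 30 minutes for attachment, and perfuse with normal Ringer at 37 °C.
7. Watch for a moving milky front, which signals a wave. Measure thresholds only after confirming stable flash responses.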